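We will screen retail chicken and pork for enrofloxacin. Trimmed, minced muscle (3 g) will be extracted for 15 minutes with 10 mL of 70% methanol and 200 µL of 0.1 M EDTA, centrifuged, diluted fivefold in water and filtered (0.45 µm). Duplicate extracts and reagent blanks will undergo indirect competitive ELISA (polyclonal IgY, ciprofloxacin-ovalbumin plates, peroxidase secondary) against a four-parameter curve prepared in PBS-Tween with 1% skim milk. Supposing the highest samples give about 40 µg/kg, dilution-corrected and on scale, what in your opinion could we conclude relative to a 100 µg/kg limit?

The consequential error would be passing meat that actually exceeds 100 µg/kg. For such a sample to read 40, the method would have to report less than 40% of the residue present. Duplicates, reagent blanks and a good curve could all look normal, because none follows a known amount of drug through the meat.

The first unseen step is recovery during extraction and filtration. Some drug will remain in the pellet, and some may adsorb to the filter. However, enrofloxacin is bound reversibly in muscle, aqueous methanol precipitates protein and dissolves these trace amounts readily, and EDTA reduces metal complexation. As a rough estimate, recovery of 60 to 90% is plausible, putting the highest samples at about 45 to 67 µg/kg. Losing more than 60% is possible but would be unusually poor performance.

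The second is the mismatch between standards in milk buffer and extracts containing roughly 12% methanol and soluble muscle components before antibody is added. The overall dilution is about twentyfold, which limits interference. Moreover, anything that weakens antibody binding to the plate lowers the signal and reads as extra drug. Any binding of standard by milk would also tend to inflate sample estimates. Underestimation can occur if methanol weakens recognition of free drug preferentially, but a shift large enough to conceal a violation is unlikely at this dilution. Cross-reaction with ciprofloxacin likewise adds to the reading.

The reasonable conclusion is that the sampled meats screen negative relative to 100 µg/kg, with even the highest probably below the limit. The 40 µg/kg figure should be reported as approximate enrofloxacin equivalents, uncorrected for recovery, and does not establish the compound's identity. A formal compliance claim would need blank chicken and pork spiked at the limit and carried through the whole procedure, to confirm that they read clearly above these samples.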